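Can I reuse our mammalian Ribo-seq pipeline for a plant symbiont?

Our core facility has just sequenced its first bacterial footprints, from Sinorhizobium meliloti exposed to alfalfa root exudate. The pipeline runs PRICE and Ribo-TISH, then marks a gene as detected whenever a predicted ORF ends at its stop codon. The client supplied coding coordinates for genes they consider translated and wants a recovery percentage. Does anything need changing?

Best answer: Change the detection rule. Both callers frequently output small ORFs nested within bacterial genes. Those in frame end at the gene's stop, so your report would present scraps as recovered genes.

Demand 70% reciprocal coverage on the same strand:

`bedtools intersect -u -s -f 0.7 -r -a client_cds.bed -b orfs.bed | wc -l`

Express that count as a percentage of the client's list. Alongside it, give the percentages at `-f 0.01` and `-f 0.9`. Close agreement suggests sensible lengths, whereas a wide gap points to truncation that you should check in a browser.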